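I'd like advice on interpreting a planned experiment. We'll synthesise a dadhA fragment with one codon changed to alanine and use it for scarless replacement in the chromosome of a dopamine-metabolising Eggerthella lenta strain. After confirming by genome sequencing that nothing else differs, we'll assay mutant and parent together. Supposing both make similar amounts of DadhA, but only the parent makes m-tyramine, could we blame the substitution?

Protein without activity can also mean that an enzyme has been separated from its helpers. This happens when the dopamine enzyme is moved into Gordonibacter with an incomplete cluster. It needs all of dadhD–H there, however irrelevant some look, and most omissions leave protein that is present but inactive, probably through faulty maturation or electron transfer.

That explanation requires something to have been left behind. Your edit is made within the native chromosome, so the mutant keeps every partner that its active parent has. There are no accessory genes to add.

You could therefore conclude that the substitution abolishes detectable dopamine dehydroxylation in these cells without eliminating the protein. Run the comparison as designed.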